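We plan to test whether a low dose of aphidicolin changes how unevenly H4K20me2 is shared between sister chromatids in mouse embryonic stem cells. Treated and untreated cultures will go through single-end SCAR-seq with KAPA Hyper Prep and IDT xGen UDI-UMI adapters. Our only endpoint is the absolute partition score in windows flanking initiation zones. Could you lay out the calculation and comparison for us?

SCAR-seq data come from immunoprecipitating chromatin with a histone antibody and sequencing the newly replicated DNA strands. At a given position, the two sisters carry nascent strands of opposite orientation, so the balance between forward and reverse reads measures how the mark was shared.

With your adapters, single-end KAPA Hyper Prep libraries appear to report the complement of the nascent strand. That matters when someone wants to name the favoured strand as leading or lagging, and they then need a control of known bias to set the sign. Your endpoint is an absolute value. Exchanging the strands turns F − R into R − F and leaves the denominator alone, so you get exactly the same number either way.

1. Align and filter the treated and untreated libraries with the same settings, keeping biological replicates separate.

2. Choose one set of windows on either side of initiation zones, and use it for both conditions.

3. In each window, obtain F from reads mapping to the forward genomic strand and R from reads mapping to the reverse strand. Leave out windows with no signal, where the score is undefined.

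4. Calculate the usual partition score, (F − R)/(F + R), and take its absolute value. Zero means equal signal from the two strands, and one means that all the signal comes from a single strand.

5. Summarise those absolute values in the same way for every replicate. Take them before combining left and right flanks, whose signed scores would otherwise cancel.

6. Compare the replicate summaries between conditions, and describe any difference as stronger or weaker asymmetry after aphidicolin.

This comparison needs neither an orientation control nor a sign correction. Go ahead with the standard formula.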